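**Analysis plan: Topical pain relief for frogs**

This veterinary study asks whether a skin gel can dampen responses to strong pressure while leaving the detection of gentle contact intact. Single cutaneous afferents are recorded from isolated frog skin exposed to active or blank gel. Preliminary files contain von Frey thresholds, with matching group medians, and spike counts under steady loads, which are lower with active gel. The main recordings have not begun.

**Primary outcome.** Threshold will be the measured force at the first evoked impulse during a continuous, feedback-controlled ramp. The preliminary medians cannot establish intact detection, because substantially different thresholds can round up to one filament.

**Acquisition.** Pilots will begin at 0 to 100 mN over 10 seconds, delivered to the point of greatest sensitivity. We will reduce the range and speed if frog units fire almost immediately, then lock the settings and probe tip. Sustained loads will be delivered separately.

**Decision rule.** Within each fiber class, we will estimate the active-to-blank threshold ratio with a 95% confidence interval, accounting for units from the same frog. Units that never fire will be treated as censored above the maximum. Threshold will be declared preserved only if the whole interval falls within a margin chosen before recording.

**Supporting analysis.** We will compare the proportions of units recruited by the lightest loads.

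**Limitations.** Rapidly adapting units depend on velocity and may not be assessable with slow ramps. Because the sensitivity advantage of ramps has only indirect support, units will also receive filaments, and the two measures will be compared without pooling.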